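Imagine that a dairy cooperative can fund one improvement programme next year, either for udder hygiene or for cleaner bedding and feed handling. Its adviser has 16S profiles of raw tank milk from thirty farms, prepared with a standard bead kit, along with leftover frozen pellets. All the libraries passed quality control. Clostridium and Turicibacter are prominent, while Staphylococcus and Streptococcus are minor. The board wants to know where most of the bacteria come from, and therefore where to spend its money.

The usual move is to assign genera to likely sources and add up their percentages. But those percentages depend on which cells broke open. Beads alone tilt milk profiles towards Clostridium and Turicibacter, away from Staphylococcus and Streptococcus, and towards lower diversity, all with healthy yields. The extraction could be steering the budget.

So return to the pellets. Give them half an hour with lysozyme and mutanolysin at 37 °C, then half an hour with proteinase K at 55 °C. Heat for ten minutes at 70 °C, and only then beat and purify on a column.

Could you just shake harder? Force is no guarantee of accuracy. Take known proportions of whole staphylococci, streptococci, Gram-negatives and Corynebacterium through the digestion. Try ten seconds at 4 m/s and six 30-second runs at 6.5 m/s, and keep whichever best returns what you put in.

Laboratories do not all agree on this effect, so check replicate portions with and without enzymes. See whether the ranking of sources changes before you advise the board.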